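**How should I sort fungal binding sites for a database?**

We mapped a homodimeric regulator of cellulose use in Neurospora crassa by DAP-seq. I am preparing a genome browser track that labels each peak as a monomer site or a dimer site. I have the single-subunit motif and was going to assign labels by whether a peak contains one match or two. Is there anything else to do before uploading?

**Best answer:** Your track could label many dimer sites as monomer sites, possibly including the largest dimer class. With only about 0–1 bp between subunits, one may read very different bases, leaving just one recognizable match. Tolerating a mismatch probably won't recover the other.

Get motifs covering the entire site first. Use full-length protein in high-throughput SELEX with long random inserts, and turn enriched seeds plus their single-mismatch neighbors into matrices without prescribing either half. If you only have peaks, orient and align the single matches, then build matrices from subsets sharing a flanking word at a fixed offset. That shortcut is untested, so hold back peaks to check it.

Scan at p = 0.00001, taking enrichment as real hits divided by shuffled hits. Next, swap out the informative bases in the matrix's odd half. Trust that half only if matches plunge, and verify dimer binding by gel shift against a single-site probe.

This behavior is known from plant MYBs and may not apply to your regulator. Until you check, label those peaks "one match, binding mode unresolved."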